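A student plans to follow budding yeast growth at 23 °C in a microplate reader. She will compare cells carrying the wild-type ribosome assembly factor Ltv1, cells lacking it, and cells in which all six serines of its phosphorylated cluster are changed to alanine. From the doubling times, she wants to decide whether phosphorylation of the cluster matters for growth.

In yeast Ltv1, replacing all six serines leaves growth normal, although replacing only three impairs it. This is a property of the cells, whichever instrument follows them.

**1. What could she conclude from matching curves for wild type and the six-alanine mutant?**

She could conclude only that this particular protein supports growth. The match does not show that phosphorylation is dispensable, because the extra substitutions hide a defect. One possible reason is that they loosen binding, letting Ltv1 leave the immature ribosome without being phosphorylated.

**2. Which constructs expose the defect?**

Partial mutants do, and S336A/S339A/S342A gives a strong one. Different combinations have different effects, so she needs several. More replicate wells of the full mutant would only measure its normal growth more precisely.

**3. What should go on her plate?**

She should build that triple mutant and a few other subsets in the same round as the full mutant. She should then grow them all beside wild type and the deletion, and judge the cluster from the whole set of doubling times.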